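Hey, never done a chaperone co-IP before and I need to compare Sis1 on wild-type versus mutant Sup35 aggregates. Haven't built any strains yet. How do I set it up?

I'd immunoprecipitate Sup35 and blot for Sis1, keeping Sup35 as a single copy at its own locus, since extra copies can change the aggregates. A good Sup35 antibody lets you skip tagging. Otherwise, insert HA between the M and C domains of the full-length protein. Avoid the usual tagged NM fragment, which can sometimes mask a mutant's effect, even at single copy with the matching mutation.

1. Build wild type and mutant from one [PSI+] parent. Check colony color and SDD-AGE against untagged versions, accepting the tag only if it preserves any difference between the pair. Make [psi-] controls by passaging on 3 mM guanidine hydrochloride.
2. Harvest 100 ml at OD600 0.6 to 0.8. Bead-beat cold in 50 mM Tris pH 7.5, 150 mM NaCl, 5 mM MgCl2 and protease inhibitors, then add 0.1% NP-40. Omit ATP, which promotes chaperone release.
3. Clear at only 1,000 x g for 2 minutes, because hard spins pellet aggregates. Save some input.
4. Rotate 1 mg protein with 25 µl magnetic anti-HA beads for 2 hours at 4 °C, including an untagged [PSI+] control. Magnetic beads avoid spinning aggregates down nonspecifically.
5. Wash four times, move to a fresh tube, and boil in sample buffer for 10 minutes.
6. Compare Sis1 / [recovered Sup35 × (1 − s)] across three independent cultures. The soluble fraction, s, is input Sup35 entering an SDS-PAGE gel after heating in SDS at 53 °C divided by that after 100 °C. Rabbit anti-Sis1 with mouse anti-HA limits heavy-chain interference.

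Pilot wild type first, looking for Sis1 well above both controls. If it's weak, try shorter washes or mild crosslinking. If the mutant has much more soluble Sup35, you can instead enrich aggregates through a sucrose cushion first so monomer doesn't skew the ratio.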